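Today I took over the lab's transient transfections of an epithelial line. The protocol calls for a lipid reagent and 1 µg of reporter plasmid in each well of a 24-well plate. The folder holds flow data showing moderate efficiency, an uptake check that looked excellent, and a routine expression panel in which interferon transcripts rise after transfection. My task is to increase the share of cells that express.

My instinct is to add plasmid, but it is already getting in, and the interferon suggests that the cells notice it. If their defenses are suppressing expression, our standard dose may be far beyond the best one. I need to explore tenfold lower and beyond, since a small trim could miss the benefit.

I'll set up three wells each at 1, 0.5, 0.25, 0.1 and 0.05 µg for both a 24-hour and a 48-hour reading. The lipid volume stays exactly as it is now. No filler plasmid goes in, because that might restore the stimulus. I'll count viable cells, measure the positive fraction and its brightness, and settle on the low end of the plateau.

Extra wells will go to IFNL1 RT-qPCR, with a lipid-only control to check that DNA is what drives the response.

I shouldn't promise anything yet. The effect is known from PC-3 with a single reagent and construct, and it might reflect better complexes as much as quieter sensors. The series will show whether our line benefits.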